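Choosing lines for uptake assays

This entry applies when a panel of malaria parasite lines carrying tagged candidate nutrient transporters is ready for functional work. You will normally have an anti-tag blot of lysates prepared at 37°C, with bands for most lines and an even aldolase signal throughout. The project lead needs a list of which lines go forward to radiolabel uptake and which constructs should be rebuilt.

1. Advance lines with a specific band, and mark blank ones "unconfirmed". Even 37°C can make a very hydrophobic protein undetectable, probably by aggregation, while aldolase and other transporters blot normally. Rebuilding now could discard a good line.
2. Take fresh pellets of the blank lines and untagged cells, because cooling an old lysate may not reverse aggregation.
3. Digest with DNase I before adding SDS, since unheated lysates stay viscous.
4. Add an equal volume of room-temperature 2× Laemmli buffer, giving 2% SDS and 5% β-mercaptoethanol.
5. Divide each lysate, then hold one part at room temperature and one at 37°C for about 45 minutes. If material is short, keep only the room-temperature condition.
6. Load equal amounts in adjacent lanes and include a long exposure, as a recovered band may be faint. Advance any newly positive line and record its best temperature.
7. For lines still blank, check immunofluorescence, extraction, transfer, construct and transcript before rebuilding.

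Evidence for this rescue is thin, so let the paired lanes decide for each protein. Include them from the outset with future panels.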